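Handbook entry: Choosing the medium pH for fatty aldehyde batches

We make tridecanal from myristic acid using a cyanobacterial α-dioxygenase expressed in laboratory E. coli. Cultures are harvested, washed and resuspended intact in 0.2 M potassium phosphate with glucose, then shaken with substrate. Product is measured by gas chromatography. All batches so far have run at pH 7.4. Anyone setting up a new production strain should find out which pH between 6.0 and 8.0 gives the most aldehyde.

Use the usual phosphate medium for this screen. Buffer choice becomes a concern with purified α-dioxygenases, which can lose much of their activity in phosphate and some sulfonate buffers, and are therefore profiled in separate acetate, Tris and glycine buffers. Here the enzyme stays inside intact cells. These can convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate.

1. Prepare 0.2 M potassium phosphate at pH 6.0, 6.5, 7.0, 7.4 and 8.0, adjusting at the reaction temperature. Keeping the production medium lets you apply the result directly to batches.

2. Divide one harvest among three flasks per pH, all at the same cell density. This keeps differences in expression out of the comparison.

3. Give every flask the same glucose, substrate, liquid volume and shaking speed. The reaction consumes oxygen, so uneven aeration could pass for a pH effect.

4. Include empty-vector cells at each pH to reveal any background product.

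5. Sample at several early times and at the normal harvest time. Cells can metabolize aldehydes further, so the last sample may not contain the most.

6. Extract well-mixed suspension with an internal standard, and quantify against a tridecanal calibration curve. The product is poorly soluble, and sampling only the supernatant would miss some of it.

7. Measure the final pH, because cells fed glucose can acidify their medium. If it has drifted appreciably, repeat with pH adjustment during the run.

8. Plot yield against pH and choose the best setting, keeping pH 7.4 if nothing beats it by more than replicate scatter. Confirm the choice with a fresh culture.

Record the answer as the best medium pH for this strain. It reflects substrate uptake and cell metabolism as well as catalysis, which is what a production batch depends on.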